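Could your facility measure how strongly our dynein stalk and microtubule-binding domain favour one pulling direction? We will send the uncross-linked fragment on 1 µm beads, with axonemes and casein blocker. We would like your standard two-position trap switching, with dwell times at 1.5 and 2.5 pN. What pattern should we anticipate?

That routine reaches its target load almost instantly and records only the wait afterwards. A material can carry the effects of a rapid change into the steady period that follows, so the wait need not depend on load alone.

With your fragment, anticipate shorter forward dwells. Switching accelerates its forward release without changing backward release, possibly through the initial loading spike. You could mistake this for a standing preference of the protein, although under slow loading it breaks at roughly 1 pN either way.

Because the jump itself can generate the asymmetry, please book slow ramps. We would keep the trap stationary at 0.025 pN/nm, move the stage at 225 nm/s, and compare rupture forces only for attachments starting from zero load. Please also send the complete motor domain. Without nucleotide it should hold distinctly harder backward, confirming that our ramps can detect a directional difference.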